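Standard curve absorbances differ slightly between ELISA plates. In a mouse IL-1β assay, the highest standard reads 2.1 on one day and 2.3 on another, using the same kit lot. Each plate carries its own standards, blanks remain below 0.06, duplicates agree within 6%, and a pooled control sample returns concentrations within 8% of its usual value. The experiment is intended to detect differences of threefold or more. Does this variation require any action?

No, this needs no action. A shift from 2.1 to 2.3 is about 10%, which is ordinary between days and usually reflects small differences in room temperature or substrate development time. Those affect standards and samples together, so the curve on each plate corrects for them.

The pooled control is your best evidence, because it tests the calculated concentration. Agreement within 8% is comfortably inside the usual 15 to 20% allowance between plates, and your blanks and duplicates are also good. Variation this small will neither create nor hide a threefold difference.

Carry on fitting each plate to its own standards, ideally with a four-parameter logistic curve, and compare concentrations across plates. Where you can, put the groups being compared on the same plate, and dilute and rerun any sample that exceeds the top standard.

Keep logging the pooled control, and look again only if it moves more than about 20% or drifts steadily in one direction. The plates you have already run are fine to use.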